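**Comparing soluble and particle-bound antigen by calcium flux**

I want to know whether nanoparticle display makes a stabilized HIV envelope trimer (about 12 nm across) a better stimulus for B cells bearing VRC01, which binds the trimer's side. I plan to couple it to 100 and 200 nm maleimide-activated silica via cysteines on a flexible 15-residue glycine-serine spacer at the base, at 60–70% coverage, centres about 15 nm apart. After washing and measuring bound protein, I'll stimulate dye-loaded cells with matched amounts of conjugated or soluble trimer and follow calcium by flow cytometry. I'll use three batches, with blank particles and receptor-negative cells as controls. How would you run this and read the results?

The tightest constraint is whether a receptor can reach the trimer's side. Centres 15 nm apart leave about 3 nm between trimers, less than a Fab's width. However, curvature widens the gap at epitope height to roughly 6 nm on the smaller particles and 4–5 nm on the larger. The spacer lets trimers tilt, packing is irregular, and VRC01 approaches obliquely from above. With roughly 160 or 640 trimers per particle, access would have to be almost abolished to prevent receptor clustering. Partial masking is much more likely.

The preparation could also alter the protein. Any reductant can nick native disulfides, silica can adsorb and distort trimers, and hard pelleting can aggregate particles. Mild reduction, base tethering and the glycan coat make wholesale damage unlikely. Give the soluble trimer the same treatment, cap its cysteines and remove aggregates, which would otherwise inflate its activity. Check particle size and compare VRC01 Fab and PGT145 binding per amount of protein.

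Finally, exposed silica can disturb membranes, and leftover maleimide can react with cell-surface thiols, potentially raising calcium without the receptor. Quenching, washing and a protein-containing buffer should keep this small. Receptor-negative cells given the conjugate are your best check, since blanks expose more silica.

I would use a ratiometric dye at 37 °C, record a minute of baseline, add antigen and follow for five to ten minutes, with anti-immunoglobulin and ionomycin as positive controls. Titrate matched trimer over roughly 0.01–10 µg/mL, and compare responding fraction, peak and integrated signal. Expect both particles to give stronger responses at lower doses than soluble trimer. With quiet controls, that shows display improves stimulation, even if some epitopes are masked. Interpret size differences cautiously, because equal protein means about four times fewer 200 nm particles. Try lower coverage only if both Fab binding and flux are poor.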